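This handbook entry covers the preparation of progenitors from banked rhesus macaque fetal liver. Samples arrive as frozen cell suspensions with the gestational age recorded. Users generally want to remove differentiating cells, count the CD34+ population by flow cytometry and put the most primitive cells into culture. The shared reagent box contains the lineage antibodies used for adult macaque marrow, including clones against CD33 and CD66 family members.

1. Begin with an undepleted aliquot. In second-trimester human liver, CD66c and CD33 appear on a large share of CD34+ cells, so a cocktail designed for adults may remove primitive cells. That evidence is limited and does not establish the macaque pattern, which you must measure.
2. Confirm each clone's rhesus reactivity, including which CD66 proteins it recognizes. An antibody with a broader label may also bind CD66c.
3. Assign each lineage antibody its own detector, alongside CD34, CD45RA and CD90. A combined channel cannot identify the reagent responsible for a loss.
4. Block Fc receptors and draw boundaries from fluorescence-minus-one tubes of fetal cells. The largest peak is not necessarily negative.
5. For every animal and antibody, divide the marker-positive CD34+CD45RA−CD90+ count by the total CD34+CD45RA−CD90+ count. This is the essential check, because it estimates how many candidate stem cells depletion would cost. Omit CD33 and CD66 reagents unless that cost is negligible.
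6. Thaw enough for the smallest measured gate, which may be a negative one. Divide the events required by the product of gate frequency, viability, CD34 purity and recovery.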